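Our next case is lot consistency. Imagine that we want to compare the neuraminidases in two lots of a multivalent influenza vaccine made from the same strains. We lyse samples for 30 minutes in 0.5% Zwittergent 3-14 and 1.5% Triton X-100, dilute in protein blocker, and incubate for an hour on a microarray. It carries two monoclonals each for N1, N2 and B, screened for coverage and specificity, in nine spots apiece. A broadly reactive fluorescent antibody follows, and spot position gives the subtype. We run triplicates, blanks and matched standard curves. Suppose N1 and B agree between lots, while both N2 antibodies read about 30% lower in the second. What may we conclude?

Since your detection antibody sees every subtype, the assignment depends on the capture spots, and cross-binding could put signal under the wrong name. Here, though, the monoclonals were screened for specificity, and both N2 antibodies give the same drop. Cross-reacting N1 or B could hardly cause it, because those components are unchanged between lots. A constant contribution from them would, if anything, make the N2 difference look smaller.

You might also suspect a dilution, lysis or staining error. A general error would lower N1 and B on the same arrays too, and it would have to recur across your triplicates. The strains are identical and the standards matched, so differing antibody affinity is an unlikely explanation as well.

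You can conclude that the second lot contains about 30% less antibody-recognisable N2, while N1 and B are consistent within assay precision. The array does not tell you whether less N2 went in or some has lost its native structure, nor whether protection would differ. Compare the result with your lot acceptance limits, and check the N2-containing monovalent bulk and blending records. Vaccines are usually blended by haemagglutinin content, so a different neuraminidase-to-haemagglutinin ratio in that bulk is a plausible cause.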